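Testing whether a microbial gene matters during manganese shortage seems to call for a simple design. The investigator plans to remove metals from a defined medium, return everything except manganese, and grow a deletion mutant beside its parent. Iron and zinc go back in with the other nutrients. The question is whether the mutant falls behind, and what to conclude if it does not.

Leave out iron and zinc along with manganese, and return each separately at 1 µM. Iron alone reverses the growth defect of manganese-sensitive Staphylococcus aureus ΔrsaC, possibly by replacing manganese in enzymes that use either. The simple design thus misses this mutant, and it may miss others.

One suitable base is Chelex-treated RPMI with 1% casamino acids, subsequently supplemented with 1 mM MgCl₂ and 100 µM CaCl₂. Preculture overnight in the base, dilute 1:100, and compare strains in base alone, in each add-back, and in the conventional dropout. Retain manganese-rescued candidates even if iron rescues them as well.

A defect in a base lacking several metals needs independent evidence of specificity. Under calprotectin in defined medium, test whether deleting manganese importers worsens it, relative to the importer-deficient parent, and seek a stronger manganese-starvation reporter signal.

Where the defect persists in the conventional dropout, keep that medium for that mutant. Where manganese rescues it and iron or the conventional mix also reduces it, run the experiment without iron.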